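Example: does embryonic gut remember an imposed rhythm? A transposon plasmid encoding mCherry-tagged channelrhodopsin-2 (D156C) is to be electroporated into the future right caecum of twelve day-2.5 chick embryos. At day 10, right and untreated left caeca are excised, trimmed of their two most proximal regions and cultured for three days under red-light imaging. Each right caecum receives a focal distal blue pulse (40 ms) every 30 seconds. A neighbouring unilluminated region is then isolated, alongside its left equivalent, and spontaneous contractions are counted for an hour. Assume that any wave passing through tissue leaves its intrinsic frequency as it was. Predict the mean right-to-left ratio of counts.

The spontaneous rhythm of an isolated piece of caecum is set by its own pacemaking cells and muscle. During culture, the right-hand region is crossed by waves evoked elsewhere, up to two per minute. Once it is isolated, those waves no longer reach it, and by our assumption they have left its intrinsic frequency unchanged. The left-hand region comes from the same embryo, occupies the equivalent position, and has had the same trimming and culture.

Only the right side was electroporated, so could that treatment or the channel itself shift its frequency? It would take lasting damage or appreciable channel activity without blue light. Electroporation occurred more than ten days before counting, when the caecum had yet to form, leaving ample time for growth and recovery. Channelrhodopsin conducts very little in darkness and is essentially unresponsive to red light. The D156C variant closes slowly, but on a scale of seconds to minutes, and the region being counted was outside the illuminated spot. There is little reason to expect a substantial shift from either cause, although electroporated, unpulsed caeca would be the way to confirm that if a difference appeared.

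Both pieces should therefore contract at their native rate, with no tendency for the right to keep the imposed 120 beats per hour. Individual pairs will scatter, but the predicted mean right-to-left ratio is about 1.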